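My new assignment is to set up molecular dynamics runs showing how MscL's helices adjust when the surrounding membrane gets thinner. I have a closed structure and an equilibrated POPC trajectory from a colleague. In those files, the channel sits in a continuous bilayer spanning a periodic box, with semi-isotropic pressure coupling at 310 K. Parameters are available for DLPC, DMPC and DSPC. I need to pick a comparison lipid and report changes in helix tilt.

Is there any reason to distrust bulk thickness here? There would be inside a nanodisc, where a protein belt fixes the area and DSPC assembled well below its melting point can favor flattened MscL. My membrane has no belt, and the barostat lets its area relax. The usual ordering by chain length therefore holds, and I'll use DLPC, which is short and fluid at 310 K. DSPC would be thicker and prone to gel.

I'll embed the same closed structure in DLPC, keeping the force field, salt, temperature and pressure settings unchanged. After minimization, I'll release the protein restraints gradually and wait for box area and thickness to settle. Then I'll run several independent replicas in each lipid.

For each replica, I'll measure phosphate-to-phosphate thickness both beside the protein and far from it, along with each transmembrane helix's angle to the membrane normal. I'll report the DLPC minus POPC difference, with uncertainty taken across replicas. Some extra tilt is plausible, but I don't expect thinning alone to open the pore.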